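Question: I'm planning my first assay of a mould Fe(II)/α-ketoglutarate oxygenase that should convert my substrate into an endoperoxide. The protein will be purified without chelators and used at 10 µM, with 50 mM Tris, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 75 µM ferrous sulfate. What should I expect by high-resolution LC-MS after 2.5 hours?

Best answer: Think about what your unstable product will be soaking in. An ordinary ingredient can turn a touchy compound into a sturdier relative, and the instrument then faithfully reports the relative. People measuring plant amino acids meet this when a slightly acidic extract converts arogenate to phenylalanine, so one reads low and the other high.

Your equivalent of the acid is the iron that the protein can't bind. Kept ferrous by ascorbate, it probably attacks the O–O bond and sets off a rearrangement. You may get a handsome peak at exactly the predicted mass that is mostly an isomer, and no amount of resolving power will tell you. How much converts is uncertain, as the evidence covers only one enzyme.

Leave the ferrous sulfate out of your first assay, and let the iron that came with the protein do the catalysis. Put 100 µM in a duplicate purely for comparison. Stop both without acid and overlay the extracted-ion chromatograms. If the supplement replaces one peak with another of that mass, pursue the one formed without it.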